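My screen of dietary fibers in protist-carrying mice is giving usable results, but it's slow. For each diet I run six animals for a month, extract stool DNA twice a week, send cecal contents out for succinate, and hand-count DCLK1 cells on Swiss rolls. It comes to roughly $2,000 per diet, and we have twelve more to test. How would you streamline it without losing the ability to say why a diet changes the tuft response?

I'd make it a two-stage screen, keeping six mice per diet and banking everything, but running the expensive assays selectively. To explain a change, you first need cecal protist load and tuft response from the same animal.

- Extract DNA only from baseline stool and endpoint cecal contents, freezing weekly pellets in case you need the trajectory. That removes about three quarters of the preps. Stool confirms colonization, but Tritrichomonas copies there can hold steady while cecal load and the tuft response fall.
- Run three or four diets at once against a shared control, with at least two cages per diet, and preferably three.
- Automate DCLK1 counting in QuPath, per length of ileum or per epithelial nucleus, and validate it on your hand-counted slides.
- Snap-freeze weighed cecal contents for succinate, and submit one batch covering only controls and diets where load and tuft counts disagree.
- Try two weeks instead of four, first checking that the control and your strongest known diet give the same answer.

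If cecal load and tuft cells fall together, the diet probably limits colonization, even if cecal succinate stays high. Lower succinate at an unchanged load suggests altered protist metabolism or bacterial consumption. A tuft change with neither altered could reflect the host, another ligand or ileal succinate, which cecal levels may not mirror, so bank ileal tissue and contents too.

Spend the savings on testing your best two or three hits in protist-free mice, which shows whether the effect needs the protist.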